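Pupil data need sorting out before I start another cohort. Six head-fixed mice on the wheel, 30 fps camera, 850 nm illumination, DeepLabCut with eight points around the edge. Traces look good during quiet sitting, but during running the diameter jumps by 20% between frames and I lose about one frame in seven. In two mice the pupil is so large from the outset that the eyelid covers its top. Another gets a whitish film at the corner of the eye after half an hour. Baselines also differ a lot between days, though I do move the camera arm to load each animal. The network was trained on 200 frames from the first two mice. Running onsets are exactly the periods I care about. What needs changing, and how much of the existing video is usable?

Retrain the network first, because the jumps are most likely tracking errors. A pupil cannot change 20% in 33 ms, and 200 frames from two mice is thin coverage. Much of your video should be recoverable.

Overlay the points on twenty running onsets. If the pupil is sharp but the points wander, label another 50 to 100 frames per mouse, favouring running and failures, add the eye corners and lids, and test on held-out sessions. If it is blurred, future recordings need exposures of about 2 to 5 ms and more infrared. If the whole eye shifts, stiffen the headpost and isolate the camera from the wheel.

Fit an ellipse to points above about 0.9 likelihood, requiring at least six, or use a circle when fewer edges are visible. Leave hidden points unlabelled. Reject blinks and impossible jumps, and interpolate only gaps under about 200 ms.

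The large pupils probably reflect a dark rig, so add dim, constant visible light until resting diameter is mid-range. The film is probably secretion from irritation or drying. Remove airflow, check illuminator heat, habituate longer and keep sessions to 20 to 25 minutes. Have the vet check that eye too. Lock the camera in place or give the arm a repeatable stop.

For existing baselines, dividing by the distance between eye corners corrects magnification, though not viewing angle or lighting. Change from the second or two before each onset is your safest measure.

Expect to keep most quiet periods and the onsets where you can see the pupil edge yourself. Cut the filmy eye's sessions before the film appears. Analyse the two large-pupil mice separately, since dilation may be at ceiling even if the fit works. Count usable onsets per mouse after retraining, requiring perhaps 90% valid frames and no gap at the onset itself, then pilot the revised rig on one mouse before starting the cohort.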